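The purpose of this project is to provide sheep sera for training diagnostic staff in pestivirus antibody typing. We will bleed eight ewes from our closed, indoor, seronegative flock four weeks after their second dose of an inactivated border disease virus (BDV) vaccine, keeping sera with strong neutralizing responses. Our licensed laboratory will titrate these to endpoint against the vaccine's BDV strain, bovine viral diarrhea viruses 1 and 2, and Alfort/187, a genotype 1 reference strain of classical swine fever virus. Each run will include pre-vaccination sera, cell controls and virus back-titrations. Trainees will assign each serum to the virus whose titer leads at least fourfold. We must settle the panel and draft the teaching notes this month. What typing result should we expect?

Pestiviruses share antigens, so these sera may neutralize more than one member of the panel. Neutralization mainly targets the variable E2 protein, however, and titers against the immunizing strain commonly exceed those against other species by eightfold or more. BDV is closer to classical swine fever virus than to the bovine viruses, and some unusual sheep pestiviruses are especially close to it. That could mislead if the panel's BDV were a poor match, since an eightfold loss from mismatch would erase an eightfold lead. Here the panel contains the vaccine strain itself, so that loss does not arise.

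An inactivated vaccine might give responses too weak to type. A titer of 10 against a detection limit of 5 cannot demonstrate a fourfold lead, whereas a titer of 320 leaves six doubling dilutions of room. Bleeding four weeks after the booster and keeping strong responders deals with this.

Titration noise could also shrink a lead. If each endpoint has a standard deviation of half a doubling dilution, the difference between two has about 0.7. A true eightfold lead is three doublings, one above the threshold, so it would pass against the nearest competitor roughly nine times in ten. A sixteenfold lead would almost always pass. Reversing an eightfold lead into a wrong assignment would take an error of five doublings, which is implausible when back-titrations check the virus doses.

Earlier infection with a bovine virus could skew the response, because vaccination might recall antibodies to it. But pestivirus antibodies last for years, and this flock is closed, housed and seronegative, with pre-vaccination sera in every run. A persistently infected animal could lack antibodies, yet would almost certainly have made its companions seroconvert.

I expect, with good confidence, that the retained sera will type as BDV, leading by at least fourfold, with lower cross-neutralizing titers against Alfort/187 and the bovine viruses. Keep the panel as proposed and draft the teaching notes on that basis.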